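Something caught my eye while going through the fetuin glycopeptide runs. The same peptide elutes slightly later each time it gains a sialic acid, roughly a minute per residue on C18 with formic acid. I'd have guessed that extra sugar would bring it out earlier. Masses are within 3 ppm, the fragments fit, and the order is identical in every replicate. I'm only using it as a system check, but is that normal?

Yes, that's normal on C18 with formic acid. Your intuition holds for neutral sugars, which usually bring a glycopeptide out slightly earlier, but sialic acids tend to do the opposite. The usual explanation is that their carboxyl groups offset some of the peptide's positive charge, making it more retained. A minute per residue is reasonable, although the size of the step depends on your gradient and column.

With those masses, fragments and replicates, there's nothing to fix, and the pattern makes a useful system check. Pick one peptide with its di-, tri- and tetrasialylated forms, where present, and log their retention times, spacing, peak widths and area ratios. Set your limits from the runs you already have. Shoulders or split peaks at one mass are also common, since fetuin carries sialic acid linkage isomers.

The separation gives you a free check on the source, too. A less sialylated form appearing at exactly the retention time of a more sialylated one is probably an in-source fragment, so soften the source settings if that signal grows. If it increases at its own retention time, suspect sialic acid loss in the vial and thaw a fresh aliquot. Keeping the digest frozen in small portions, and avoiding heat while it's acidic, will keep those ratios steady.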